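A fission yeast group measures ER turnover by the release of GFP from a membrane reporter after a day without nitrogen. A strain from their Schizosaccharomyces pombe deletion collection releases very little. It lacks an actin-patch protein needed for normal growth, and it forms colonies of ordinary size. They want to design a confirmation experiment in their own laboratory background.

Suppose suppressed cells start at odds r and gain a log growth advantage s per generation. After n generations, their odds are r × exp(sn). Sicker deletions allow larger s, so their stocks are overtaken fastest. Remaking the deletion resets n to nearly zero. Therefore, expect an implausibly healthy stock to yield a sick remake, whose death could confound cleavage.

This reasoning is extrapolated from budding yeast, so compare old and fresh strains for temperature sensitivity and starvation survival. If fresh cells die, deplete the protein acutely, confirm its loss, and image an early autophagy step while they remain alive.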